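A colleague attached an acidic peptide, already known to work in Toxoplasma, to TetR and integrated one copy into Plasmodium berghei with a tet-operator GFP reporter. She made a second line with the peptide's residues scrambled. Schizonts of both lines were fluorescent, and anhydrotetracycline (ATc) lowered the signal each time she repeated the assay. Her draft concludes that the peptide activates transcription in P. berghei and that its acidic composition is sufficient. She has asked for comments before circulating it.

Neither conclusion follows yet, because the experiment lacks a line with unfused TetR. Both of her proteins contain TetR, which can by itself drive a tet-operator reporter in P. berghei. Since ATc pulls the complete fusion off the DNA, her observations could look just the same if both peptides did nothing. Further repeats would carry the same ambiguity, and activity in Toxoplasma need not transfer.

The scramble cannot fill the gap. A shuffled peptide may lose, keep or gain activity depending on the host, so it only addresses whether residue order matters.

I would ask for the following work, of which the first item is decisive.

1. She should integrate one copy of TetR-only at the locus she has already used, with the same promoters and GFP cassette.
2. The panel should also contain wild type for autofluorescence, a fusion line lacking operators for operator dependence, and constitutive GFP for scale.
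3. An immunoblot should confirm that the three TetR proteins are present in similar amounts.
4. All lines should be measured side by side, treated and untreated, using DNA content to select schizonts.
5. For each peptide, she should subtract the wild-type mean from the untreated fusion mean, then divide by the untreated TetR-only mean minus the wild-type mean. This gives fold activation. If the divisor is close to zero, the difference between fusion and TetR-only is the figure to give.
6. Each fusion should be tested against TetR-only across independent experiments, with ATc repression presented separately as switch performance.

A significant excess would support activity, while comparable values should be described as no detectable contribution from the peptide. The baseline is known from only one reporter design and could be small in hers, but she has to measure it to know. For now, the draft can say: "Both lines show ATc-repressible expression, and the contribution of the peptides is undetermined."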